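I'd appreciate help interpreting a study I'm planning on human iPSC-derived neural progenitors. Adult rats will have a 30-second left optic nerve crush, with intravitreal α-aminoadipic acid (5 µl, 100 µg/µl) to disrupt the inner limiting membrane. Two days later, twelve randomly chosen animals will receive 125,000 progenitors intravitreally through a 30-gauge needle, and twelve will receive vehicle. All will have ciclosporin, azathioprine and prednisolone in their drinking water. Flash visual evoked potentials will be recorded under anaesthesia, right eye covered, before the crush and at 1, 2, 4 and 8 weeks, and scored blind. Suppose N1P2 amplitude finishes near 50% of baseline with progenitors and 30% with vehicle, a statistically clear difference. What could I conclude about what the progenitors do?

Let's follow a progenitor. It waits in suspension, passes through a needle roughly ten times its width, and lands in vitreous with little to attach to. With prompt, gentle injection, we expect some deaths but many survivors. These settle near the disrupted limiting membrane on day two, before most injured ganglion cells die, so their secretions arrive in time to help.

Could the puncture or dead-cell debris provide that help instead? Eye injury, especially lens injury, can provoke protective inflammation. However, both groups receive the same punctures and aminoadipic acid, so those cannot readily explain the gap. Debris is unmatched, but we would need a small dose of it to add twenty percentage points of lasting function in an already injured eye, despite prednisolone and two other immunosuppressants. That seems unlikely, although a killed-cell arm would test it directly.

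Now we follow our survivor to week eight. It may have differentiated, remained on the retinal surface or been rejected, and early protection could outlast it. To carry the signal itself, it would need to become a ganglion cell, receive retinal input, grow through the crush and connect in the brain. Supporting surviving host neurons is far easier.

We can therefore conclude that progenitor treatment improves visual pathway function after crush, most plausibly through trophic protection of host ganglion cells and spared axons. The amplitudes alone do not establish that mechanism, or show replacement or regeneration. For those claims, we would need ganglion cell counts, axon tracing and human-specific staining.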